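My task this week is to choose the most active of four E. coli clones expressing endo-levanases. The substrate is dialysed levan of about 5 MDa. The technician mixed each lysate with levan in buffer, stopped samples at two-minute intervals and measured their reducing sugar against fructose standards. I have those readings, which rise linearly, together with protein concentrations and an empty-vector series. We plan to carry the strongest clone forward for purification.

Could a strong clone look negative here? That happens when activity is judged by clearing on levan agar, where partial digestion can increase cloudiness. These readings, however, measure reducing sugar in liquid, and each cleavage adds a reducing end whatever the mixture looks like. The ordinary calculation therefore applies. I will fit each initial slope in µmol per minute, subtract the empty-vector slope and divide by the milligrams of protein in the reaction. The clone with the highest specific activity goes forward for purification.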